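Ammonium acetate and sodium cyanoborohydride turn ketones in river organic matter into amines that a mass spectrometer can pick out. A moderate dose labels best, while a large excess does little better than a shortage. Nobody knows why.

Likewise, dried root in a magnetically driven freezer mill can emerge coarser at the highest rate than at a middling one, possibly because the field reverses in mid-stroke. In both cases, extrapolating from gentle settings predicts the wrong direction.

**Worked case**

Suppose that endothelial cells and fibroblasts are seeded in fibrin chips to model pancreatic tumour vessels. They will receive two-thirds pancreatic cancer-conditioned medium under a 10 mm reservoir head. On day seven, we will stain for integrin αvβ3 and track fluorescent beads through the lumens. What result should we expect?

This plan also sits near the top of its range, where useful output may already be falling. The medium fraction corresponds to reagent dose or milling rate, and open vessels to the product. With colorectal medium, fractions of one-half upward increase the marker but deform networks and compromise perfusion. Pancreatic medium may differ in potency, so bright staining with poor bead passage is a suspicion to test.

Compare the planned dose with one-third and one-sixth, introduced at 48 hours. Begin with supplemental VEGF and FGF withdrawn at 24 hours, as in the working colorectal schedule, and pilot continued supplementation, which supports unconditioned networks in some laboratories. Adopt a fraction that changes vessel shape yet consistently admits 70 kDa dextran on day seven.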